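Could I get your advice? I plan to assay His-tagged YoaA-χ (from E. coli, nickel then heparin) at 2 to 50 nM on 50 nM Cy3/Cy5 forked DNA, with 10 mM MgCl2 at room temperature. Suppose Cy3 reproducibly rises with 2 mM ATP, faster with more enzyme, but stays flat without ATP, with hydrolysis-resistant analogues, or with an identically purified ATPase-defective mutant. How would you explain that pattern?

Let's start with what the instrument sees. With the dyes close together in the duplex, Cy3 loses energy to Cy5, so it brightens whenever something moves them apart. Unwinding does that, but so does cutting the DNA, and a protein sitting next to Cy3 can also brighten it directly.

Suppose we had no helicase activity at all, just a nuclease that came through the nickel and heparin columns. That is a reasonable thought, because heparin enriches DNA-binding proteins, 10 mM magnesium suits nucleases, and more preparation would give a faster rise. But an ordinary nuclease would also work without ATP, and there we see a flat trace. We would need an ATP-dependent contaminant, such as RecBCD or another helicase, and that should also turn up in the identically purified mutant. To explain our signal, it would have to be abundant enough to act in the wild-type preparation yet essentially absent from the mutant one. That is possible, but unlikely. A nuclease that only nibbles strands after YoaA has released them would still be reporting unwinding.

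Now suppose YoaA simply binds and brightens Cy3. We would expect a step on adding protein, and probably a similar step with the analogues or the mutant, which should still bind DNA. We see neither, and the progressive rise requires both hydrolysable ATP and a working ATPase site, so binding alone is a poor explanation.

We can therefore explain the pattern as YoaA-χ using ATP hydrolysis to move along the DNA and separate the fork, taking Cy3 away from Cy5. More enzyme engages more forks at once, so the signal rises faster. The controls already make a contaminating nuclease an implausible cause. We can go ahead as planned, convert the signal with duplex and single-stranded standards, and compare initial rates, where reannealing matters least.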